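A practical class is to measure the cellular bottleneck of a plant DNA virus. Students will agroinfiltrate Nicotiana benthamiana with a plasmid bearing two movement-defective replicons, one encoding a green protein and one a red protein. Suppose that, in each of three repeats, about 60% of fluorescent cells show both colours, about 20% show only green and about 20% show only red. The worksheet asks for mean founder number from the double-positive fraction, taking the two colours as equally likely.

The worksheet's calculation treats the colour of each founder as the toss of a fair coin. It fails when one reporter contributes much more than the other, as can happen with replicons carried on one plasmid. Mixed cells then become rarer, and founder number is underestimated. Such an imbalance shows itself as an excess of one single-colour class over the other.

In this exercise, each single-colour class makes up a fifth of the fluorescent cells. The shares are balanced, and the worksheet's calculation is appropriate.

To see how it works, let founders be independent and Poisson-distributed with mean λ, with no spread between cells. Each colour then has mean λ/2 and is absent from a cell with probability q = exp(−λ/2). Both colours are present with probability (1 − q)², and at least one is present with probability 1 − q². The double-positive fraction among fluorescent cells is therefore f = (1 − q)/(1 + q), which rearranges to λ = 4 artanh(f).

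In practice, begin by setting the threshold for each channel on single-colour controls. Score the leaves four days after infiltration, using at least ten 2.4 mm² fields per group in each of the three repeats. Record the green-only, red-only and double-positive counts so that a reader can see the balance.

Next, divide the double-positive count by the sum of the three counts, and apply the formula to each repeat. With f = 0.60, artanh(f) is 0.693 and λ is about 2.8.

Finally, obtain an interval by resampling leaves or plants, since cells from the same leaf share their growing and infiltration conditions. Describe the result as an estimate under the Poisson model at the dose used.

Fitting a separate colour share would return one half and the same mean. Students should use the worksheet formula and report about 2.8 founders per cell.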